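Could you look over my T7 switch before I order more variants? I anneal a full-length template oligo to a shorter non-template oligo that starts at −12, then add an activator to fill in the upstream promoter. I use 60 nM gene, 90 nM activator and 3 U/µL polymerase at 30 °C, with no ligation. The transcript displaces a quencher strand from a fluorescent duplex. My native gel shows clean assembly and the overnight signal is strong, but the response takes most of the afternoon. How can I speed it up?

Move the nick to the other strand. Keeping the template whole seems sensible, but it puts your −12 nick in the non-template strand, which roughly doubles response times. A template nick behaves much more like an intact promoter. Even perfectly annealed switches of your design can be slow.

1. Order one continuous non-template oligo containing the docking arm, full promoter and transcribed region.
2. Anneal it to a template oligo that covers the transcribed region and has its 3′ end at −12.
3. Redesign the activator to supply the remaining template bases and bind the arm stably. Your 90 nM is enough.
4. Run the old and new switches beside intact and activator-free controls, keeping the transcript and enzyme lot identical. Try 25, 60 and 100 nM gene, with activator at least equimolar, at 1–4 U/µL polymerase.
5. Compare onset, early slope and half-response time, since a saturated overnight signal conceals speed.

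The size of the gain is less certain than its direction, because the supporting evidence is indirect and narrow. Let this run settle it before you order the variants.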